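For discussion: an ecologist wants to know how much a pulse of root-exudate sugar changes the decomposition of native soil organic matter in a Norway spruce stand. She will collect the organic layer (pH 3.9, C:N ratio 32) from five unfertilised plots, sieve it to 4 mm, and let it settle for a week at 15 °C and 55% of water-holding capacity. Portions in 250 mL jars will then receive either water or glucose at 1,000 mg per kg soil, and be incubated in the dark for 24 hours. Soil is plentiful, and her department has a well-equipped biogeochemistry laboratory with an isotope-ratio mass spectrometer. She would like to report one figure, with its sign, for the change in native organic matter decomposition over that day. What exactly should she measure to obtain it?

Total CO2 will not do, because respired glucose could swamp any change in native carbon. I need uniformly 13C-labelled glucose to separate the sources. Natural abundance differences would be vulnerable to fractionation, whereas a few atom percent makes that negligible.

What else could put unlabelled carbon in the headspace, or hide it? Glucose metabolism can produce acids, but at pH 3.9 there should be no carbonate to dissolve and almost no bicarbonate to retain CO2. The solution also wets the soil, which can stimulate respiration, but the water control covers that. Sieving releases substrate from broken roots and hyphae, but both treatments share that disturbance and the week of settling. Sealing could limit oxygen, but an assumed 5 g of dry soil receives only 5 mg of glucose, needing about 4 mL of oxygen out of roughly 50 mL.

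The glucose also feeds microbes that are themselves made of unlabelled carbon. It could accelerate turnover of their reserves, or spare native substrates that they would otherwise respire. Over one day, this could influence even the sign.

If microbes can change what they respire, must the organic matter they break down appear as CO2 at all? Glucose supplies carbon without nitrogen. They could burn the sugar while still dismantling native material for its nitrogen, so I need a second view of breakdown. Net ammonium will not provide it, because uptake hides production, but dilution of a 15N ammonium label will.

Logic shows only that the two fluxes could diverge. That they do so within a day has been observed experimentally in spruce organic soil, where native respiration can fall while gross nitrogen mineralisation rises severalfold. That evidence is narrow, so her own jars must decide.

She should measure CO2 amount and 13C over 24 hours, subtracting the glucose share by mass balance. Parallel jars of both treatments should receive about 3 mg N per kg as highly enriched 15N ammonium, with KCl extraction at 0, 4 and 24 hours to measure its amount and enrichment. She should report native respiration and gross nitrogen mineralisation separately, each as glucose minus water across the five plots. Both can include microbial turnover. Agreement would support a direction for decomposition, but if they oppose each other, she cannot honestly give one signed figure.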